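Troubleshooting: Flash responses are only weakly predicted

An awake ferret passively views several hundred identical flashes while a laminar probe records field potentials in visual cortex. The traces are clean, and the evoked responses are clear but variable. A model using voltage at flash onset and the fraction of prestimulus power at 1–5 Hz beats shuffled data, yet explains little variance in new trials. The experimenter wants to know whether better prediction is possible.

Suspect the band before adding channels or model complexity. It was inherited from anesthetized preparations, and no model can restore waking state information that the ratio has dropped.

Set aside 30% of flashes. Leave the denominator at 1–50 Hz, and sweep the numerator's top from 5 through at least 40 Hz, with several starting frequencies from 1 Hz. Pick each recording's band by five-fold cross-validation on the remaining flashes. Support for this fix comes from mouse barrel cortex, so accept it in ferrets only if the improvement on the set-aside flashes exceeds two resampling standard errors.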